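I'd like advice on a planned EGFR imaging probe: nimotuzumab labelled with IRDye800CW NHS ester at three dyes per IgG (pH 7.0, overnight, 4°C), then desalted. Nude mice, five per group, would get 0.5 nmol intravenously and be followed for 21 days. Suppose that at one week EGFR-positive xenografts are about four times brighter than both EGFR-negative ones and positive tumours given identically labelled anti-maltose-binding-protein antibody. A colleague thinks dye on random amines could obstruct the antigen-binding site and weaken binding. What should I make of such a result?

That result would be good evidence that the probe binds EGFR in vivo and gives specific tumour contrast. Your colleague's concern would not change that reading.

NHS esters can modify an amine in or near a binding site, but the loading here is light. An IgG has roughly 80–90 lysines plus four amino termini, and you are distributing an average of three dyes among them. Most binding sites should remain untouched. Serious loss of binding would require an unusually reactive amine that is also essential for antigen contact, or much heavier labelling.

The direction of the effect matters too. Obstructing the binding site would make nimotuzumab behave more like the irrelevant antibody and shrink the difference between them. It could not create a fourfold advantage. Some modest loss of affinity is possible, but your result would itself show that enough binding survives for imaging.

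Your two controls deal with the main alternative explanations. The identically labelled anti-maltose-binding-protein antibody accounts for passive IgG accumulation and dye-driven uptake in the same kind of tumour. The EGFR-negative xenografts show that the same probe is poorly retained without its target. A fourfold margin over both at one week, when much of the circulating background has cleared, is convincing if it is consistent across the five mice.

I would keep the labelling method as planned and report about fourfold EGFR-specific contrast at day seven, showing the individual animals' values.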